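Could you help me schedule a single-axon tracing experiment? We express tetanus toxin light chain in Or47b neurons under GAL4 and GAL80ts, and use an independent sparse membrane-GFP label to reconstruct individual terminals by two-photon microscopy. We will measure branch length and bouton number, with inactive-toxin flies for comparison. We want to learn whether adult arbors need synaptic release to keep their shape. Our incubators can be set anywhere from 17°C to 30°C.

The customary choice is a week or more at 30°C, starting soon after eclosion, but that risks giving you reconstructions of injured axons. The toxin can itself damage these neurons, especially in young adults and at high expression. Beads could be counted as boutons, and fragmented branches could pass for retraction. The inactive construct lacks both the silencing and the damaging activity, so it cannot tell you which changed the arbor. Use temperature to deliver the least toxin that stops release.

1. Raise both genotypes at 17°C and hold them there until about eight days after eclosion. Although development is over, this delay matters because older adults tolerate the toxin better.
2. Induce both at 27.5°C for roughly four days, and image at about day 12. Do not let microscope bookings stretch the induction, since longer periods need separate validation.
3. Before the main run, try several ages, temperatures and durations around these values. Have someone unaware of the conditions score beading, fragmentation and loss. Include flies with the whole class labeled, because sparse labeling makes missing axons hard to notice.
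4. Where damage shows, raise the starting age, reduce the temperature or shorten the shift.
5. Test transmission, for instance by imaging odor responses in the downstream projection neurons. Settle on the weakest induction that gives a block.
6. Trace the arbors and compare raw lengths and counts between genotypes. Should you add an odor treatment, give it during the warm days and express each measurement relative to its own genotype's air median.

Support for these settings is thin, coming from one receptor neuron class, and some injury may remain, so rely on your pilot. The design says nothing about remodeling restricted to very young adults. Describe any effect as a consequence of blocked release, because neuropeptides may be affected along with acetylcholine.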